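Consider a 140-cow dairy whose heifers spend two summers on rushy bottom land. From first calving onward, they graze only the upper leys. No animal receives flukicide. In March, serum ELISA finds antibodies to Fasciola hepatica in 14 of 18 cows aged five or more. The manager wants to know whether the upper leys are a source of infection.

Antibodies continue while flukes remain. A cow's burden equals survivors from the bottom land plus survivors of later intake. Without treatment, the first term shrinks but can apparently sustain positivity in many cows for years. Fourteen positives are therefore compatible with the second term being zero.

If it is zero, expect modest antibodies declining with age and few eggs. With continuing intake, expect persistently high antibodies, strong coproantigen and several shedders. Hence, plot numerical ELISA values against age and test faeces.

Because these patterns rest on limited observation, remove the first term: follow uninfected, seronegative cows grazing only the leys. Seroconversion by housing implicates them.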